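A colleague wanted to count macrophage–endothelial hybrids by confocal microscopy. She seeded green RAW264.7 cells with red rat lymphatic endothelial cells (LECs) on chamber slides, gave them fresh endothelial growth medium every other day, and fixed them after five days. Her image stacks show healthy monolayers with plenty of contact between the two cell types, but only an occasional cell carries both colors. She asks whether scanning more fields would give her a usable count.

Repeat the experiment with serum present only for overnight attachment, then switch to serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free bovine serum albumin. Expect very few double-positive cells in 10% fetal bovine serum (FBS), and up to roughly a third of labeled LECs without it. Complete endothelial medium is untested but probably suppresses fusion too, so more scanning would only measure a low yield more precisely.

Coat the slides with 0.2% gelatin. Seed RAW264.7 cells and LECs at 1:2.5 in DMEM with 5% FBS, densely enough to touch. The next morning, wash three times with calcium- and magnesium-free DPBS and add the albumin medium without growth factors. Fix parallel slides daily for five days. Keep one chamber in 10% FBS as a negative control and another in the original medium to check its effect.

Report double-positive cells as a percentage of all red cells. Starved LECs can die and be engulfed, so follow viability in starved monocultures, and accept a hybrid only if both colors fill its cytoplasm around multiple intact nuclei.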